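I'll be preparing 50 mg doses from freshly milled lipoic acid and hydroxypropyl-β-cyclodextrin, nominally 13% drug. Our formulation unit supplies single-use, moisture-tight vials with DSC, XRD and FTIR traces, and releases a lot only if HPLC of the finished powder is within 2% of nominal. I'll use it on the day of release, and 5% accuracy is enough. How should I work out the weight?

Best answer: Water uptake is what most people would raise, but freshly opened, sealed vials take care of it. The subtler issue is a set of tests that could all overlook the same thing. Clearing, death staining and colony counts, for instance, all miss a yeast that responds to a rival by changing shape. Similarly, your three traces can suggest a good complex when milling has cost about 40% of the drug.

That trap needs every check to be blind to chemical loss. Your unit's HPLC measures intact drug after milling, so a depleted lot would never reach you.

Nominal loading is adequate once an assay supports it, and the release limit is well inside your tolerance. Divide 50 mg by 0.13 and weigh about 385 mg for each dose.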